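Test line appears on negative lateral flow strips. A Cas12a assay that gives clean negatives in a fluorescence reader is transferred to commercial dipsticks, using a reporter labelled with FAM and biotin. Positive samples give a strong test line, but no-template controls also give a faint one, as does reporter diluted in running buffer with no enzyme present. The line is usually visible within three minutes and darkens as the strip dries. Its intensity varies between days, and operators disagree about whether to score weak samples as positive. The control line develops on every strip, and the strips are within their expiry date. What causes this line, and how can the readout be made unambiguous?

The line is most likely caused by gold conjugate escaping capture at the control line. On these strips, intact reporter tethers anti-FAM gold to the first, streptavidin line, and any gold that gets past binds at the test line. Your enzyme-free result shows that Cas12a is not responsible.

The usual cause is the wrong amount of reporter. Too much saturates the streptavidin, while too little leaves gold without reporter to anchor it. Run intact reporter alone at about 0.2, 0.5, 1, 2, 5 and 10 pmol per strip and choose the amount giving the faintest test line, then confirm that weak positives still show. Fluorescence recipes often carry too much.

If no amount is clean, try fresh HPLC-purified reporter and fresh buffer, since degraded or incompletely biotinylated reporter mimics cleavage. Adding about 5% PEG to the running buffer can also help by slowing the flow. Keep other biotin, including biotinylated primers, out of the reaction.

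A trace line often remains, so fix the volume and reading time, for example 100 µL and three minutes, and never score dried strips. Photograph them under constant lighting beside a negative and a weak positive. Measure the test-to-control intensity ratio and set the cutoff at the mean plus three standard deviations of about 20 negatives run across several days. Repeat borderline samples or resolve them by fluorescence.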